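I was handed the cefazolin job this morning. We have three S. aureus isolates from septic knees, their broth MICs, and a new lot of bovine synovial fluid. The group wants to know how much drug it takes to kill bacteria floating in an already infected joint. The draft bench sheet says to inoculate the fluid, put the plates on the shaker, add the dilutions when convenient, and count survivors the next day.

"When convenient" won't do. S. aureus gathers into growing aggregates in this fluid, so my dosing hour decides what the drug meets. From 10^5 CFU/ml at 37°C and 200 rpm, I expect 5–30 µm aggregates at about 6 hours and visible clumps by about 9. Infected joints can hold either, and killing may differ, so I need both. Dosing at inoculation would model prophylaxis.

Labs disagree on timing, so I'll first pilot each isolate in our plates and fluid, checking by eye and by SYTO 9 confocal imaging before, at and after 6 hours.

One set gets an equal volume of double-strength drug in synovial fluid when most cells sit in 5–30 µm aggregates and nothing is visible. If it clumps early, I'll restart with a shorter incubation. The other set waits for visible clumps. Size alone decides readiness, since demanding poor killing would presuppose my answer.

I'll count at dosing and 24 hours later, dispersing with sonication and proteinase K, and report the concentration killing 99.9% for each size.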